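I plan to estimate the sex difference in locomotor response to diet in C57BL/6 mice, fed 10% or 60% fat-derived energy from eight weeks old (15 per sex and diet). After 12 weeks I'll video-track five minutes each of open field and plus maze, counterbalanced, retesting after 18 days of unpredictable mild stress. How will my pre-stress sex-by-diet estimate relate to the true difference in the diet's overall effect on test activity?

Your pre-stress estimate should be centred on the true sex difference in the diet's overall effect on test activity, assuming that diets are randomly assigned and the groups are tested alike. It will differ from that value through sampling error, with no built-in push in either direction.

One might wonder about body weight, since C57BL/6 males usually become obese faster than females on 60% fat, and heavier mice may move less. However, that weight gain is caused by the diet, so it is part of the overall effect you want. It would need separating only if you were asking about effects independent of weight. Leave final weight out of the main model, because adjusting for it could remove some of the real effect.

Counterbalancing spreads test-order effects across the groups, and the stress comes afterwards, so it cannot influence these measurements. Any baseline sex difference in activity cancels when you compare diets within each sex.

For each test, calculate the high-fat minus low-fat difference in distance for males, and subtract the same difference for females. This is the sex-by-diet interaction in a two-way model, with cage included if mice are group-housed. With 15 independent animals per group, its standard error is roughly half the within-group standard deviation, giving a 95% interval of about one standard deviation either side. Report that interval with the estimate, since a modest true difference could miss significance.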